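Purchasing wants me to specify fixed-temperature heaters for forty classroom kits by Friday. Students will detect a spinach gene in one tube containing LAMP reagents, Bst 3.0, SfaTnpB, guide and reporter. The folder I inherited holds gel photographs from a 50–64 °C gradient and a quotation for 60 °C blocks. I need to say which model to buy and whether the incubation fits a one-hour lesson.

Those gels cannot choose the heater. The nuclease cuts many reporters from amplicon too scarce to see, while temperatures giving good ladders can abolish fluorescence. Before ordering, I'll scan the complete mix at 42–54 °C in two-degree steps, scoring reporter signal above no-template controls. I'll dilute primers and polymerase if they inhibit cleavage, then retest the cooler settings for reliable detection of the lowest input. I expect roughly 48 °C and 40 minutes, which would fit the lesson, but our primers need that check before we buy anything.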